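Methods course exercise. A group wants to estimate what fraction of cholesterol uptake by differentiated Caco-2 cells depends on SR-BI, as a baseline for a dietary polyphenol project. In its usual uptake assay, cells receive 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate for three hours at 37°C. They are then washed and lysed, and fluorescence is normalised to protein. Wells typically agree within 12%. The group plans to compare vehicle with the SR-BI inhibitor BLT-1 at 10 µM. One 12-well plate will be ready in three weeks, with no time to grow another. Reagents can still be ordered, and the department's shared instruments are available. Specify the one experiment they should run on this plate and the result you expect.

There is one plate, and the number wanted is the share of cholesterol uptake that depends on SR-BI. With wells agreeing within 12%, five per arm should reveal a reduction of about a quarter, so replication is tolerable.

The plate reader, though, detects the NBD group. That bulky, polar attachment makes the sterol more water-soluble and changes how it sits in membranes, so it can probably leave micelles and enter cells by routes that cholesterol uses much less. Over three hours, such entry could swamp the receptor's contribution, although results differ between labs, and some do find that this probe's uptake depends on SR-BI. A small inhibitor effect would then be uninterpretable, and even a large one would describe the analogue. Good agreement between wells cannot fix that, but tritiated cholesterol can, and there is time to order it and arrange shared scintillation counting.

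Counts would still include micelles stuck to cells or plastic, so washing and a background estimate matter. A long incubation also lets efflux blur uptake, which favours shortening it to an hour.

I worry less about taurocholate, since the group routinely uses this concentration and both arms receive it. BLT-1 at 10 µM should block the receptor's lipid transfer thoroughly, and brief exposure limits toxicity. Off-target effects remain possible, so the result is strictly the inhibitor-sensitive fraction, but a dose series would spread twelve wells too thinly.

I would run five vehicle wells and five BLT-1 wells, pretreated for an hour, then given 5 µM cholesterol with tritiated tracer in the usual micelles for one hour at 37°C with treatment maintained. After cold taurocholate washes, I would count lysates and normalise to protein. As the single check, the last two wells would have micelles added and immediately removed to provide the background. I expect uptake to fall by roughly 30%. I am confident about changing the tracer and fairly sure inhibition will be partial, but anything from 15% to 50% would not surprise me.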